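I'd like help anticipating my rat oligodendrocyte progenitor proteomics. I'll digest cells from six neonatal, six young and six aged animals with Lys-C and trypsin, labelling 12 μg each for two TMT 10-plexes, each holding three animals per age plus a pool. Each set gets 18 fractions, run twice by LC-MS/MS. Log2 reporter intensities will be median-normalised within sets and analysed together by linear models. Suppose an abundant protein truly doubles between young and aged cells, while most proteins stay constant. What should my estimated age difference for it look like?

A true doubling corresponds to one log2 unit. Differences between the two sets could be just as large for an individual protein, because different peptides are sampled at different points in their elution, and median normalisation will not remove such protein-specific offsets. However, each set contains three young and three aged animals, so an offset adds equally to both age means and cancels from their difference. Left unmodelled, it mainly inflates the error estimate. A set term in the linear model deals with that, and an abundant protein is unlikely to be missing from either set.

Co-isolated peptides pose a separate risk, since they add mostly unchanged reporter signal and pull ratios towards one. If they supplied roughly 10–20% of the young-cell signal, a doubling would read as 1.8–1.9-fold. They would have to supply half to reduce it to 1.5-fold. That is unlikely across the many strong peptides of an abundant protein, particularly when about 120 μg per set is spread over 18 fractions. Median normalisation should introduce little bias, because most proteins stay constant.

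The estimate should therefore show a clear increase in aged cells, close to twofold and probably slightly below it. A rough expectation is 0.8–1.0 log2 units, or 1.7–2.0-fold, with MS3 quantification nearer the top of that range than MS2. With set included in the model, splitting the samples between two plexes should not materially distort it.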